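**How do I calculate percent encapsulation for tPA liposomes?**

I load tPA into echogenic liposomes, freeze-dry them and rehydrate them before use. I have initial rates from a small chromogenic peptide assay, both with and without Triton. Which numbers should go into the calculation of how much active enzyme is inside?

**Best answer:** You need two more tubes, because enclosed tPA can cleave small substrates here and pass for external enzyme. Add a two- to fourfold molar excess of active PAI-1 to intact and Triton-lysed samples. Activity that survives only in intact liposomes is your measurement, even though it resembles a failed control.

Percent enclosed is **100 × (intact with PAI-1)/(intact without)**. The equivalent lysed ratio is background and should be much lower.

Results vary between labs, so check yours: if lysis clearly adds activity beyond Triton's effect on free tPA, this formula reads low.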